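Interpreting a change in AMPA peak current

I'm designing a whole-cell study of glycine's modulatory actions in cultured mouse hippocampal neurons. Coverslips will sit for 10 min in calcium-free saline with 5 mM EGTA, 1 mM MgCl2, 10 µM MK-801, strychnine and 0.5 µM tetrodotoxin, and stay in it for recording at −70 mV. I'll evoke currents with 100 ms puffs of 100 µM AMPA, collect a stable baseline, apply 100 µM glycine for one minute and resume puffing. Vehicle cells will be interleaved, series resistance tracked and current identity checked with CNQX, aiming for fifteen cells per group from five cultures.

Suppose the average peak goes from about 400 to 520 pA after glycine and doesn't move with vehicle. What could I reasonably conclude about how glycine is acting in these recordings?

We have a 30% rise in the response to applied AMPA, so let's work out which routes remain open to glycine. The puff bypasses transmitter release, which places the change in the recorded cell's responsiveness. Stable vehicle responses and series resistance would make drift unlikely, and adequate strychnine removes the classical glycine chloride channels.

Could ordinary NMDA receptor activity still be responsible? MK-801 needs channels to open, so our quiet preincubation may leave many unblocked. But conventional potentiation needs calcium entry, and we have calcium-free saline with 5 mM EGTA. Most of the magnesium remains free and blocks the pore at −70 mV, and we apply no NMDA receptor glutamate-site agonist. Any residual flux should be far too small to drive that mechanism, although calcium release from internal stores remains possible.

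Next we ask what identifies glycine's target. Binding to NMDA receptors could signal without ion flow, and that is a reasonable candidate. However, 100 µM glycine can also engage glycine transporters and other strychnine-insensitive receptors. CNQX identifies the current we measure without telling us where glycine bound. These alternatives leave the potentiation intact, but we cannot choose among them from the peak alone.

We can reasonably conclude that glycine enhances AMPA receptor currents by about 30% through a route that needs neither extracellular calcium entry, action potentials nor strychnine-sensitive receptors. That is consistent with non-ionotropic NMDA receptor signalling. To assign it to that receptor, we would want the effect to disappear with a selective glycine-site antagonist such as L-689,560 or with GluN1 removal, and ideally to be mimicked by D-serine. Whether the larger current reflects more surface AMPA receptors or altered gating would remain a separate question.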